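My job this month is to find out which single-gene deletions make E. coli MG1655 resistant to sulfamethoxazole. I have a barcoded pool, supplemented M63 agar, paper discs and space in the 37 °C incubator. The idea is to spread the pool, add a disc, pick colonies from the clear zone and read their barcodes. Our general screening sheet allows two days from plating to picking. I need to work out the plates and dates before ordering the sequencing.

The date on the sheet has to change. Two days suits many antibiotics, even trimethoprim, but sulfamethoxazole-resistant colonies are slow to emerge inside the zone on this medium. That includes deletion mutants, which are exactly what I am after. If I picked on day two, I could sequence an incomplete set or conclude that there was nothing to sequence.

I will allow seven days. That is what people who run these screens have found to recover mutants. As it was never directly compared with an earlier reading, I will not promise a particular increase in hits or assume that day four would be just as good.

On day zero, I will spread three plates of the pool and three of the parent alone. All six get the same cell density, disc dose and disc position, in case those alter the timing. They will go into the incubator together, in a box with damp towels to stop them drying.

On day two, I will take photographs and put everything back. An empty zone at this stage means only that I do not have an answer yet.

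On day seven, I will score all six plates. The parent plates need to be the same age as the others, because they tell me how much grows in the zone over a week without any library deletion. Then I will pick candidates from the pool plates.

Next I will purify the picks on drug-free agar. Ordinary incubation is enough for this, since they grow at the usual rate without sulfamethoxazole. That also means a vigorous streak says nothing about how quickly they will appear near a disc.

Finally, I will retest each candidate beside the parent in the same assay, again for seven days. I will reserve two week-long incubations with a few days between them, and order barcode sequencing for after the second.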